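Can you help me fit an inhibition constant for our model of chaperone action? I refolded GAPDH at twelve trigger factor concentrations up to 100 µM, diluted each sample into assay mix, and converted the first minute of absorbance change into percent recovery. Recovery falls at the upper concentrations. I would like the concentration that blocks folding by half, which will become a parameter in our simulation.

Remeasure the yields before fitting, because your constant could largely describe delayed assembly. Trigger factor rebinds nearly native subunits in the cuvette, so the first minute misses progressively more recoverable enzyme at higher concentrations. Follow each reaction until it has clearly finished accelerating, initially allowing 30–60 minutes. Take each curve's steepest sustained linear slope and compute 100 × (sample − blank)/(native − blank). Then see whether any decline remains to be fitted. One may persist at large excess, but that alone would not prove that folding is blocked.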